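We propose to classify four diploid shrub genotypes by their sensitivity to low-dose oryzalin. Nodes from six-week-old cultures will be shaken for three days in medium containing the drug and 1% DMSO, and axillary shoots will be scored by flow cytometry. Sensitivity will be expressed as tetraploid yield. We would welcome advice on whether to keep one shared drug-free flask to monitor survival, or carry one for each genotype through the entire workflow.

Your measure assigns the outcome of a whole procedure to one ingredient. Delivering an agent imposes burdens of its own, and their effects get counted as specific activity unless they are measured separately. In fly larvae, for example, locally producing a polarity protein seems to reorient distant cells. Similar small shifts occur, for unknown reasons, in larvae lacking the partner it needs to signal, so its reach is easily exaggerated.

Your burden is three days of agitation in DMSO. A genotype that doubles in response to that would be labelled drug-sensitive, and the ranking could be wrong. Survival counts would not reveal it.

Please take the second option. Shaking with solvent alone can produce tetraploid and mixoploid axillary shoots from diploid stock, possibly through stress. It is known in only one species, so you cannot assume a common rate. For each genotype, match the solvent, shaking, duration and subculturing, and screen control shoots exactly as you screen treated ones. Aim for sixty per group, one per node, since finding none in sixty only just excludes a 5% background. Then define sensitivity as treated yield minus that genotype's control yield, with a confidence interval.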